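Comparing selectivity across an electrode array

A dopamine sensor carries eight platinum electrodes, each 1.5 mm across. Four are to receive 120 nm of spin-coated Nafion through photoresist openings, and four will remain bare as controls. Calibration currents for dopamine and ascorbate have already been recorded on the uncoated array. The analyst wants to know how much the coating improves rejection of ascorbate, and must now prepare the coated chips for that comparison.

The usual approach is liftoff with 1–2 µm resist, which allows only for the dry film. Wet depth is approximately dry thickness divided by solids volume fraction, here 120 nm / 0.003, or 40 µm. Shallow steps probably stay submerged until a continuous sheet forms. If stripping tears that sheet, exposed platinum oxidises ascorbate and the coating appears less selective than it is.

Start with 15–20 µm resist, whose deep wells help isolate each pad during drying. Dilute one part 5% Nafion with five parts isopropanol, spin at 750–1000 rpm for 3–10 seconds, and cure in a convection oven at 120 °C for 20 minutes.

This advice reflects one laboratory's experience, with no established minimum resist height. Use a coupon to settle stripping conditions, measure thickness within pads, and look for rims, losses and bridges. If bridges appear, deposit less.

Once coverage is confirmed, divide dopamine sensitivity by ascorbate sensitivity for each electrode, and compare the coated and bare groups.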